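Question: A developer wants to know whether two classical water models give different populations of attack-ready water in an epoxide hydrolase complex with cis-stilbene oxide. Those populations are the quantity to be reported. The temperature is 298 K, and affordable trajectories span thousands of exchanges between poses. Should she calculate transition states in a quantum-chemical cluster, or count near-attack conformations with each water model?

Model answer: Poor sampling is the obvious worry, but thousands of exchanges dispose of it.

Scoring position can mislead when it substitutes for a more demanding outcome, as when nuclei in a worm's gut look rotated although their cells have never turned. With this diaryl epoxide, counts predict product handedness no better than chance, probably because crowding and orbital alignment become decisive only at the transition state. Predicting selectivity would therefore require both transition states in a large DFT cluster.

That failure needs a further step between what is counted and what is claimed, and here there is none. She wants the populations themselves, which transition-state energies would not supply. She should run both water models under otherwise identical conditions, count conformations with the same distance and angle cutoffs, and report the two fractions with their sampling errors.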